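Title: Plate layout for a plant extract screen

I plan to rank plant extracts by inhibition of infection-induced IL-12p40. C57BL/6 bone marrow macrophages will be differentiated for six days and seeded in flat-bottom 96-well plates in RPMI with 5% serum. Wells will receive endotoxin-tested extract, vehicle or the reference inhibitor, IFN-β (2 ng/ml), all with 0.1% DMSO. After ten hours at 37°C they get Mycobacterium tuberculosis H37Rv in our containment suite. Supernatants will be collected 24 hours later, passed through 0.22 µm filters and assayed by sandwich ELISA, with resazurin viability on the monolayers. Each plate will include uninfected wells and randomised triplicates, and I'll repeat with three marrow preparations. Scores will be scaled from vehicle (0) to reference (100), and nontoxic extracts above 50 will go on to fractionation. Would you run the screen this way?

Every score here is divided by the gap between vehicle and IFN-β, so we need both a trustworthy measurement and a reference that reliably suppresses it.

The measurement looks sound. Infected macrophages should release ample IL-12p40 within 24 hours, and uninfected wells establish the floor. Filtration may lose a little protein, but all samples receive the same treatment. DMSO is low and matched, and endotoxin testing addresses unwanted stimulation or tolerance. Some plant compounds reduce resazurin directly, although removing the supernatant first should limit that interference.

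The reference is more troubling because of its timing. IFN-β suppresses IL-12p40 in substantial part by boosting the IL-10 that macrophages make when they sense bacteria. That works best when interferon signalling overlaps with bacterial stimulation. Here, the cells spend ten hours with IFN-β before meeting any bacteria. During that time, they can downregulate the receptor and produce feedback inhibitors such as SOCS1 and USP18. Leaving the cytokine in the well does not ensure continued signalling, and interferon priming can even favour some inflammatory responses. We could therefore see little suppression from a dose that works well when given at infection.

Let's see what that would do to the scale. If, purely for illustration, the reference lowered IL-12p40 by ten percent, an extract lowering it by six percent would score sixty and go to fractionation. With no gap, the scores would be mostly noise, and with a reversed gap, the ranking would invert. Three marrow preparations would not rescue us, because all would share the same timing.

I would keep the ten-hour extract pretreatment but add IFN-β to the reference wells at infection, with matched DMSO exposure and addition volumes. Before screening, we should also run one pilot plate comparing both timings to confirm a large gap from vehicle. I am moderately confident that early addition risks weakening the reference, and very confident that a weak reference would make the cutoff of fifty misleading.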